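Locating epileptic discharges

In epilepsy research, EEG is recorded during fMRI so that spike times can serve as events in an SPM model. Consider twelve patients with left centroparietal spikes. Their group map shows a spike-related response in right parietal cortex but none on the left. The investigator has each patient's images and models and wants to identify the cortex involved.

Blank cortex may be untested. EEG equipment can darken tissue below SPM's intensity cutoff, and one patient's exclusion applies to the whole group, whatever the significance threshold. Always inspect individual masks, the group mask and mean images first.

If excluded tissue retains signal, multiply each patient's normalised, smoothed volumes by G / M, where M is their mean image and G the average of those means, avoiding near-zero M. Refit and verify coverage, as this correction is little tested. For persisting holes, lower the cutoff and add an explicit brain mask. Unrecoverable cortex is not assessable.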